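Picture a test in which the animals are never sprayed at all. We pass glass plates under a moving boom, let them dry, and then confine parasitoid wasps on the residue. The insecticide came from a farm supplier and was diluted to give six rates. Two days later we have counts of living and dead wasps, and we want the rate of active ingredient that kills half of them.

Ordinarily, people calibrate the boom and trust the label, but calibration checks only how much liquid lands. The product itself might be a quarter too weak or upwards of a third too strong, making the chemical seem safer or harsher than it is. Those limits are tentative, so find out what you bought. Assay it chromatographically, mix according to the result, and analyse each solution you load. Weigh a spare plate before and immediately after spraying to obtain the deposit. Measured grams per litre times measured litres per hectare gives the rate that belongs on your graph.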